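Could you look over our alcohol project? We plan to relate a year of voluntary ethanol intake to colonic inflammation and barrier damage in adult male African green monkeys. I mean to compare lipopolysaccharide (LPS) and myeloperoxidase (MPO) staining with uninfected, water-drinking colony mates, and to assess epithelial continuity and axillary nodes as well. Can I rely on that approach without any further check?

Yes, for assessing changes in staining, epithelial structure and spread beyond the gut. A claim about permeability would need a separate functional measurement.

Your colony controls matter most. Adult males in at least one captive population have, without infection, colonic LPS and MPO as heavy as in some rhesus with chronic SIV. Their epithelium is nevertheless largely continuous and their axillary nodes barely stain. A rhesus cutoff could therefore have you blaming alcohol for normal tissue. Your water drinkers will show where your own colony sits.

1. Measure both markers in 9–12 random fields of colonic lamina propria at 200×, and average percent positive area for each monkey. Compare drinkers with controls, then relate the values to intake. Any leak that the controls already have will be invisible in this comparison.
2. Make 3–4 stitched composites of claudin-3 staining per monkey at 100×. Express the length without staining as a percentage of the whole epithelial length.
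3. Stain colon and an axillary node for both LPS-core and E. coli. Do not treat a negative node as proof of a sound barrier, because even among infected rhesus only some have high node LPS.
4. Should you later need a threshold shared with rhesus, first run LPS and MPO on archived uninfected colon from each species and on known damaged colon. Keep to one batch with negative controls, matched imaging and blinded readers. Similarly low baselines, well below the damaged tissue, may permit one threshold. Otherwise, retain separate baselines.

Interpret the first three results together. A rise over controls with more epithelial gaps supports damage even if the nodes stay clean. As yours is a single-species project, go ahead with steps 1 to 3 and report the outcome as inflammation, structure and spread.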